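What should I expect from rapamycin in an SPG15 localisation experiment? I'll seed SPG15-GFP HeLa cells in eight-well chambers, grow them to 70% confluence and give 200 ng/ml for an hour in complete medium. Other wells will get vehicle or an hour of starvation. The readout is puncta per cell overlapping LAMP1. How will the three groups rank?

**Best answer:** Two of your treatments silence the same enzyme, but they needn't leave it in the same place. A protein that has stopped working can still tie up what others need. In Bacillus, for example, defective protease subunits capture healthy ones in dead complexes, so that even good gene copies cannot compensate.

Your lingering protein is mTORC1. Starvation frees it from lysosomes, while rapamycin holds it there, where it may block other proteins that depend on the Rag GTPases. Ranking by kinase activity would put your drug wells at the wrong end.

Expect starvation highest, vehicle next and rapamycin lowest. Competition is unproven, but the direction is known for AP-5/SPG11/SPG15 in HeLa cells: an hour of inhibitor removes even basal SPG15 puncta. There is no reliable fold change to quote.

Co-stain for mTOR, which should be dispersed after starvation and punctate after rapamycin. Count with a single threshold and keep cells that score zero. Don't rank by brightness, since released SPG15 can make a cell look brighter.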